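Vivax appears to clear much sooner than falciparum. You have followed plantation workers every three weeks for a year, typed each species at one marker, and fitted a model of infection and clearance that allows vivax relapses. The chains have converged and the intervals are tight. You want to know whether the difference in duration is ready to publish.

**Likely cause:** The fit may have created or widened the gap. At one marker, persistent vivax resembles a series of matching relapses, and the model tends to prefer the series. This pulls down both blood-stage duration and time to relapse, even with good convergence.

**Check:** For each species, generate artificial cohorts on your three-week schedule. Vary duration, Weibull shape, detectability and, for vivax, relapse rate. Include means several times those fitted. Analyze them with your original priors and plot fitted against true duration. If long vivax infections come back looking like your result, you cannot exclude them. Falciparum usually comes back correctly, but runs low with poor detection or a small shape parameter.

**Fix:** Unless long durations are recovered, write that detectable vivax infections probably last at least the estimated time on average, and possibly much longer. Add that relapses are probably overcounted. Withdraw any claim of faster clearance that rests only on these fits. Do not apply a fixed multiplier, because no general correction has been established.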